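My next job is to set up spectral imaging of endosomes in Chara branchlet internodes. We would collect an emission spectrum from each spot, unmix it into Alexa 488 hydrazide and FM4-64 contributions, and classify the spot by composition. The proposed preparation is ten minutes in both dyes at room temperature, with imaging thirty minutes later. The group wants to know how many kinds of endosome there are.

Unmixing can tell me which dyes are detectable in a spot, but it can't tell me why one is missing. After this preparation, FM4-64 is undetectable in over two fifths of Chara's Alexa-positive endosomes. I shouldn't count on a different detector to cure that. I could end up with a tidy Alexa-only cluster and name a new compartment whose abundance mostly reflects my staining schedule.

So the preparation comes first. I'll make up 2 mM Alexa 488 hydrazide with 10 µM FM4-64 and leave the cells in it on ice for 45 minutes. Then I'll wash them and let them stand at room temperature for about 40 minutes. There is no point hunting for cytoplasmic Alexa spots while they are cold, as those only build up after warming. By the end of the chase, over nine tenths of the Alexa spots in the endoplasm should contain FM4-64 too.

After unmixing, I'll calculate that share for each cell. Correlation between the two amplitudes goes in its own column, since it can be unimpressive even when nearly all the spots qualify.

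Any claim about kinds of endosome will lean on the one-dye spots, so I need two companion preparations, one loaded warm for 10 minutes and one loaded warm for 45. All three get the same wash, 40 minute chase, acquisition and unmixing settings. I'll count Alexa-only and FM4-64-only spots per cell. Short against long at room temperature tests duration, and warm against cold at 45 minutes tests temperature.

It's tempting to blame the wall for delivering one dye late, but that is only a candidate explanation. The added time might just lift weak red signals over the threshold, and cold could mask some true sorting. I'll make the iced load our standard preparation and book the microscope for all three before naming any classes.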